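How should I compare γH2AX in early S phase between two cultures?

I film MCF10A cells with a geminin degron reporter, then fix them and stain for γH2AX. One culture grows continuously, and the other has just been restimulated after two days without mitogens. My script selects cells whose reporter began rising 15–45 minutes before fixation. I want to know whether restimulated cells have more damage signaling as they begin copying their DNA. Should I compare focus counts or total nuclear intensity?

Your 15–45 minute window falls before most of the restimulated cells are detectably replicating. After mitogen starvation, MCF10A cells need roughly an hour from reporter onset to show EdU incorporation, while cycling cells show it at about onset. With either metric, you would be comparing replicating cells with cells largely at G1 background for EdU, and you could miss a real increase in S-phase γH2AX.

Fix the selection first. Choose cells for which fixation time − onset − d lies between 15 and 45 minutes, with d specific to the culture. Provisionally, that means 75–105 minutes after onset for restimulated cells and your existing window for cycling cells. State that assumption, since the hour is not widely validated.

To measure d, finish your next movie with a 10–15 minute EdU pulse and immediate fixation. Keep your onset script unchanged, and plot median EdU in 20–30 minute bins of time since onset, with over 50 cells apiece. Read off where each curve rises for good above reporter-low G1 cells. Individual cells vary, so also confirm that your selected cells are EdU-positive. Then apply one γH2AX metric to both groups, using counts if the foci are well separated.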